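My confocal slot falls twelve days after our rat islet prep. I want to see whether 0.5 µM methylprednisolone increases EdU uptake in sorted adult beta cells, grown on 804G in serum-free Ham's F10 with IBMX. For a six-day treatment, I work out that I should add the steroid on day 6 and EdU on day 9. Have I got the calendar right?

Move the first dose to day 1. By day 6, your cells will still be alive but will no longer proliferate in response to methylprednisolone, so you would get a negative from a compound that works. Starting by day 3 raises DNA synthesis, and continuous dosing from day 1 keeps it up through day 15. Add steroid or vehicle after overnight attachment, refresh both every 72 hours, and include 10 µM EdU over days 9–12. Keep your confocal slot and simply treat for longer.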